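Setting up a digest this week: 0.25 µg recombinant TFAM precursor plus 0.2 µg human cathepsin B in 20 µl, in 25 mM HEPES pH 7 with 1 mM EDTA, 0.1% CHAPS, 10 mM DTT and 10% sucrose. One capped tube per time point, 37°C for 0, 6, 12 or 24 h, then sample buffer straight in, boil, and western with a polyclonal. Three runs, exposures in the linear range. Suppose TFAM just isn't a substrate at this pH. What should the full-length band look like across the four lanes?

Because each time point has its own capped tube and the sample buffer goes straight in, the blot reports essentially all the TFAM you started with. Protein that has unfolded, aggregated or stuck to the wall is largely recovered by boiling in SDS, and any evaporation changes the volume without changing the amount. For the band to fade appreciably, the chain really has to be cut.

Could 0.25 µg disappear by itself over a day at 37°C? That's about 12 µg/ml, dilute enough for adsorption to matter in bare buffer, but CHAPS limits sticking and sucrose helps stabilise the protein. Peptide bonds hydrolyse negligibly in 24 hours at pH 7, EDTA suppresses metal-catalysed damage and metalloproteases, and DTT, together with reducing sample buffer, takes care of disulfide-linked forms. You'd need a meaningful protease contaminant, and nothing here suggests one in these purified proteins.

So if TFAM isn't a substrate, the full-length band should run at the same position and have about the same intensity at 0, 6, 12 and 24 hours, with no smaller fragments building up. Any minor bands from the preparation should already be present at time zero and stay level. Expect ordinary loading and transfer scatter, roughly 10 to 20%, with no consistent downward trend across your three runs.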